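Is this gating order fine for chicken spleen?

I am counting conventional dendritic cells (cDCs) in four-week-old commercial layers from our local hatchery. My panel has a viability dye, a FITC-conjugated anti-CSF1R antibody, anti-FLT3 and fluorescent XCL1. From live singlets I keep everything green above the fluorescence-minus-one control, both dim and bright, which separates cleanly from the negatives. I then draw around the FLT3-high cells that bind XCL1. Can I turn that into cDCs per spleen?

Yes, you can go ahead. Starting with green cells causes trouble in CSF1R-eGFP reporter chickens, where the colour comes from a transgene. Roughly a fifth of their splenic cDCs express little or no eGFP, although they carry as much surface CSF1R as the others. In those birds, you would find cDCs by plotting FLT3 against XCL1 binding on all live singlets and examine eGFP last.

Your birds are commercial layers, and your green signal comes from an antibody bound to CSF1R itself. Chicken cDCs display that protein, and there is no transgene here to misreport it. Since your staining separates cleanly and you retain the dim positives, the gate should keep them.

Set the XCL1 boundary with its own fluorescence-minus-one control, and place the FLT3 boundary at the bottom of the distinct bright cluster. Divide the events in your final gate by all live singlet events, then multiply by the viable cells recovered from that whole spleen. You can report the answer as total cDCs per spleen, with no correction.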